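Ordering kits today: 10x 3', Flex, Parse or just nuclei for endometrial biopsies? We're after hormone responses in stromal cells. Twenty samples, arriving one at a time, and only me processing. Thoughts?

Order Flex. You can fix each biopsy on arrival and batch later, preserving hormone responses that warm digestion of live tissue would distort.

Mince about 25 mg, fix following the 10x tissue protocol and store at -80°C with the recommended storage reagents. Trial dissociation on two samples first, then balance conditions across pools, aiming for 5,000 to 10,000 cells each. Record cycle day and hormonal medication, collect serum for progesterone and snap-freeze a spare piece.

Flex is probe-based, so choose nuclei from frozen tissue with 3' chemistry if you need noncoding transcripts or genotypes. Parse suits you if you lack a Chromium instrument, though its usual workflow means preparing cells or nuclei before fixation. Fresh 3' would leave you with twenty separate batches.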